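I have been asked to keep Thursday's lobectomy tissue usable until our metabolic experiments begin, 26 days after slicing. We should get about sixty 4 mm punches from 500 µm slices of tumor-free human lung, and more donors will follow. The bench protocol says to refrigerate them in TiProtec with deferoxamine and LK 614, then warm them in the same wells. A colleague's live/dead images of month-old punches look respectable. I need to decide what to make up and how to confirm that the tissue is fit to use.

I should leave out both deferoxamine and LK 614. These iron chelators protect many cells from cold injury, and for two weeks they make little difference to lung slice metabolism. With rewarming in the storage solution, though, I should expect them to leave activity about twofold lower at three weeks and fivefold lower at four.

Those images cannot reassure me, because cells with intact membranes may barely be metabolizing. The evidence against the chelators is thin, however, so I will keep a few supplemented punches as a check.

After an overnight rest in culture medium, I will measure each donor's Alamar Blue baseline and randomize punches from the same slice between formulations. Each gets 500 µL with 1% penicillin/streptomycin, left unchanged at 4 °C. On day 26, I will rewarm them in that solution for three hours at 37 °C, then assay triplicates for two hours in warm, phenol-red-free DMEM/F-12. Retained activity is 100 × (stored signal − blank) / (baseline signal − blank).

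Even without chelators I may lose about half, so I will also ask whether we can start within 14 days.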